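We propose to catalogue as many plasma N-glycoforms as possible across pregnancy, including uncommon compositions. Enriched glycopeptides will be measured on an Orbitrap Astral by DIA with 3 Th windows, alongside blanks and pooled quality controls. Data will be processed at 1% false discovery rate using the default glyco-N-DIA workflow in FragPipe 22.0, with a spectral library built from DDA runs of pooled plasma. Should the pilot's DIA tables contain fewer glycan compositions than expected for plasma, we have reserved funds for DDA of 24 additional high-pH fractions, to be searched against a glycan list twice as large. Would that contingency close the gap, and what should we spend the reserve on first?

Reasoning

The contingency assumes that compositions are missing because the library never contained them. That is plausible, since pooling dilutes stage-specific forms, abundant glycopeptides suppress their neighbours during ionization, and DDA favours strong precursors. Fractionation would help the library, though the individual DIA samples would remain unfractionated. Blanks and pooled controls should expose carryover and drift, so those worry me little.

But a composition must also survive library construction and DIA scoring, and here glycoforms can work against each other. Those on one peptide elute close together on reversed phase and share peptide fragments and core Y ions. The workflow hands quantification to DIA-NN, which was designed around ordinary peptides and can discard candidates whose evidence is better explained by another precursor. Windows of 3 Th separate most compositions, which limits that competition, but near-isobaric forms and overlapping isotope envelopes remain. Rare forms must also pass successive confidence filters with few distinguishing fragments. I therefore see a real risk that the tables retain mainly common compositions even when rarer ones were recorded.

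If so, 24 more fractions would feed additional entries into the same bottleneck. Doubling the glycan list helps only where the true compositions were absent from it, and otherwise adds competing assignments that can cost sensitivity at a fixed false discovery rate. Meanwhile, these windows are nearly as narrow as DDA isolation, so the existing spectra should be directly searchable without a library.

My expectation, held with moderate confidence, is that the contingency alone would not close the gap. I would spend first on reanalysis, searching the pilot DIA files directly with a glycopeptide engine such as Byonic, using the same glycan list and comparable error control. I would then trace the recovered compositions through the DDA results, library and final tables to see where they vanish, and fund fractionation only if absence from the DDA results proves to be the main loss.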